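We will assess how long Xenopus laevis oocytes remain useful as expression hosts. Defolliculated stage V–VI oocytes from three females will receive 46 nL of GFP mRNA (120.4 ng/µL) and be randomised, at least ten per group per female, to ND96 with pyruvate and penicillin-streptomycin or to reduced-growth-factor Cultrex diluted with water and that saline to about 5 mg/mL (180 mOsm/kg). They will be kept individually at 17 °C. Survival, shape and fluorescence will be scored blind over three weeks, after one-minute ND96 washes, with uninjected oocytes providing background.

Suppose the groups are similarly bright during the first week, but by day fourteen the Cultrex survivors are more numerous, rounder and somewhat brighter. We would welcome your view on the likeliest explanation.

The obvious reading is that Cultrex supports and cushions defolliculated oocytes, so they stay healthy and keep expressing for longer.

Could the gel instead alter their translation machinery directly? It remains outside the vitelline envelope, is about 99% water, and has an osmolality near that of ND96. Both groups receive the same mRNA dose, about 5.5 ng, so an appreciable change in translation should show during the first week, when message is most abundant. Brightness is similar then, and diverges only alongside survival and shape.

Better preservation is therefore the likeliest explanation. The gel extends the oocytes' useful life, and the extra fluorescence at day fourteen follows from their better condition.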